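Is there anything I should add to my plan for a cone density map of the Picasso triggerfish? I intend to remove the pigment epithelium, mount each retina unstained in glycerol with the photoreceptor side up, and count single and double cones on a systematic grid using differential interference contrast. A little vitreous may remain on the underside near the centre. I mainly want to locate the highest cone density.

Your plan is fine. Leftover vitreous is a concern when counting ganglion cells in cresyl violet whole-mounts, where preparations with remnants can stain too faintly to count and the central streak needs particular scrutiny. You are viewing unstained cones from the opposite face, so nothing in your measurement depends on dye reaching the ganglion cell layer.

Mount the retina flat, focus on the cone mosaic, and tally single and double cones consistently. Sample more finely around the densest region, then draw the map as usual, with no extra clearing comparison.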